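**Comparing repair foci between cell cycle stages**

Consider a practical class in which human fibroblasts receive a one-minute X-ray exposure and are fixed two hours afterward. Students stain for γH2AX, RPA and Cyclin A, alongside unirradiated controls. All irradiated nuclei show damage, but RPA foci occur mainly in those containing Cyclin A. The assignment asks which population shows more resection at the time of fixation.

RPA foci form as resection exposes single-stranded DNA. When an expressed nuclease cuts ribosomal DNA for hours, G1 cells eventually develop them too, possibly because breaks persist, and early samples are needed to reveal the S/G2 preference. Here the exposure ended after a minute, and nothing recuts repaired sites. The ordinary endpoint comparison therefore answers the question. Set a threshold from unirradiated cells of each stage, calculate the RPA-positive fraction of damaged cells in each population, and report greater resection signal in S/G2 at two hours.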